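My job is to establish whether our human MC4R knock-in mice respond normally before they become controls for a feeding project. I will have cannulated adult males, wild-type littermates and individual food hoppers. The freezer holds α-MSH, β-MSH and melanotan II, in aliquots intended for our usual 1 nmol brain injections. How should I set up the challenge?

I would be certifying something as intact, and those aliquots were sized to produce an unmistakable effect. Once an outcome has gone as far as it can, it stops reporting how much activity lies behind it. Parasitologists meet this when strong interferon treatment hides a kinase's ability to keep defence proteins off a parasite's vacuole, possibly because there is too much target for the kinase to handle.

For me, the surplus would be agonist, and the limit would be maximal suppression of feeding. A sluggish receptor could reach it, and I would hand over defective controls.

Choosing a natural ligand won't be enough. With α-MSH, human MC4R mice look normal at about 200 pmol, and their reduced sensitivity shows at about 40 pmol. It is still the right ligand, since mice don't make β-MSH.

I'll pilot in the littermates to find the least α-MSH that works reliably, then pair it with a fivefold higher dose. Provisionally, that means vehicle and 2 µL of 20 or 100 pmol/µL, given two hours before lights-out. I'll express five-hour intake relative to each mouse's baseline and test whether the genotype difference depends on dose. If the littermates ignore 40 pmol, I'll raise it before judging the knock-ins.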